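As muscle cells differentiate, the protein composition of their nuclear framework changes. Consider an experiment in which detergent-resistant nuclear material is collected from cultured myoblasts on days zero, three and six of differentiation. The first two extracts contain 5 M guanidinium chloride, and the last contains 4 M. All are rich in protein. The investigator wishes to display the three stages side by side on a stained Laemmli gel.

Such extracts look unpromising in sample buffer because guanidinium dodecyl sulfate is poorly soluble. Yet assuming that they require purification overestimates the harm. Sufficient protein apparently migrates out of the wells early, leaving behind material that can be rinsed away.

First, eliminate differences in salt, which would make lanes run unevenly. A volume V at molarity C reaches 3 M on addition of V(C/3 − 1) of water. Here, 30 µL portions need 20 µL for the earlier stages and 10 µL for day six. Add one-quarter volume of 5× Laemmli buffer, boil, and promptly load equal amounts of protein.

Electrophoresis begins at 80 V. Once precipitate is visible and the dye has moved into the stacking layer, stop the current, flush the wells, and exchange the running buffer. Earlier flushing risks discarding sample, whereas omitting it leaves the obstruction and salt in place. The remainder of the run is conventional.

The technique rests on limited evidence and is unvalidated for absolute quantification. Reference proteins, run far apart with and without guanidinium, will reveal losses or altered migration.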